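One gene, lmo1118, serves as the PCR marker for the Listeria lineage CC9. Some true members lack it, so a negative result can wrongly exclude an almost identical isolate. In general, failing to find one identifying feature doesn't establish that its usual bearer is absent.

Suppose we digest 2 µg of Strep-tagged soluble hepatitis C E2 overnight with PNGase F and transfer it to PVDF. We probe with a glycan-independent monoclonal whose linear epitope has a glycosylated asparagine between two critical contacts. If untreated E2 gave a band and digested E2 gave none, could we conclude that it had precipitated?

Again, absence would be inferred from a single feature that can vary.

| Part | Listeria | E2 |
|---|---|---|
| Detector | PCR | Monoclonal |
| Feature | Marker gene | Original epitope |
| Variant | Gene missing | Asparagine changed to aspartate |
| False verdict | Unrelated strain | Protein lost |

We could not conclude that. PNGase F can silence an antibody whose epitope spans a glycosylation site, probably by introducing a charge beside its contacts, so glycan independence is no protection. Unlike a deleted gene, an altered epitope may still be recognised, and each antibody needs testing.

Include an EndoH digest, which keeps the asparagine and may stay detectable. Blot the same samples for the tag and stain for total protein, with an enzyme-only lane to identify PNGase F near 35 kDa. Stained, tag-positive E2 indicates lost recognition. Suspect protein loss only if the stained E2 band disappears too.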